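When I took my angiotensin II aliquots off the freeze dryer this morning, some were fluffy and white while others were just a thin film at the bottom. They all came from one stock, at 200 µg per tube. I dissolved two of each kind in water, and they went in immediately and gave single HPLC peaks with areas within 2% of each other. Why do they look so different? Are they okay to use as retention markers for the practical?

Yes, they're fine to use as retention markers. Both kinds dissolve immediately and give single peaks with matching areas, so there is no sign of loss or degradation.

At 200 µg there is very little solid to hold up a cake, and small differences between tubes change its appearance. Tubes that stay frozen while drying leave a fluffy, porous solid. Those that soften or thaw a little, during loading or in a warmer spot on the dryer, collapse into a film containing the same amount of peptide.

Keep them tightly capped with desiccant at −20°C, and let them reach room temperature before opening. Have the students spin the tubes briefly, since the fluffy material escapes easily, and warn them that a tube may look empty. If you'd like the next batch to look more uniform, freeze the tubes thoroughly and load them straight from dry ice in a prechilled rack.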